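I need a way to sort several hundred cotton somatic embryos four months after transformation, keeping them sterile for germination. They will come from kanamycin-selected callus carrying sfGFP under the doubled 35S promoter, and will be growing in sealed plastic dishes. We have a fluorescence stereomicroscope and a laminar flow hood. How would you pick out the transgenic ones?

Sorting by eye means relying on a reporter after the tissue has changed character. That can mislead when the particular protein loses brightness during development, because true positives then land in the reject pile. It happens in cotton with G3GFP, which is strong in callus and, for no established reason, pale in embryos.

Your protein is sfGFP, though, and it stays strong in cotton somatic embryos at just this age with just this promoter. Your conditions are ones in which ordinary visual screening works.

View the closed dishes under blue excitation with a green emission filter, using nonfluorescent control embryos to judge background. Mark the clearly bright embryos on the underside of each dish, then move them to germination medium in the hood.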